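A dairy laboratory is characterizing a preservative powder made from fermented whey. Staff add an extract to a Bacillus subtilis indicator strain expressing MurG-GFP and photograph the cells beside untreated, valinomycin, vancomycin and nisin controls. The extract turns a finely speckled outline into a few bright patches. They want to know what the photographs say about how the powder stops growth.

Score the fluorescence outside the patches, for the following reason. MurG marks fluid membrane domains and apparently binds regardless of potential. Valinomycin depolarization merges some domains and spares others, so the image contains large membrane foci plus small ones. Vancomycin probably draws lipid II away from the remaining membrane, leaving large foci alone. Nisin additionally disrupts the membrane, adding cytosolic signal.

Every route yields patches, so only the remainder discriminates. These explanations are inferred and may not extend to mixtures, so check the extract with DiSC3(5), GFP-MinD and MreB motion.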